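A damaged molecule often looks worse against an isolated target than in its native setting, where other contacts can support it. A mutant of the cancer protein EWS/FLI may barely switch on a reporter driven by a short DNA repeat, yet work normally when the surrounding promoter is included, possibly through help from adjacent factors. Failure on a part does not establish failure on the whole.

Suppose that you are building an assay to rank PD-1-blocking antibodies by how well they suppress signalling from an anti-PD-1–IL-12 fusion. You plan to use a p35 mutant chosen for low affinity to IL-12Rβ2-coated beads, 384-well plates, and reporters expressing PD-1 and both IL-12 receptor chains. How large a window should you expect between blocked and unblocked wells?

The beads correspond to the lone repeat, and the cell to the full promoter. On cells, IL-12Rβ1 probably secures the mutant through p40. If cell binding persists, expect almost no window: PD-1 anchoring adds little, so blocking it removes little, and good antibodies will look inactive. Build the assay on a mutant that has lost binding to intact cells.

1. Titrate tagged, unfused mutants and wild type on the reporters from 10 pM to 1 µM, starting with p40 interface variants.
2. Read binding by flow cytometry, subtracting receptor-negative background.
3. Retain weak binders that still signal at high concentrations.
4. Compare targeted and irrelevant-antibody fusions, and adopt a mutant only if its targeting advantage shrinks as a known PD-1 blocker is added.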